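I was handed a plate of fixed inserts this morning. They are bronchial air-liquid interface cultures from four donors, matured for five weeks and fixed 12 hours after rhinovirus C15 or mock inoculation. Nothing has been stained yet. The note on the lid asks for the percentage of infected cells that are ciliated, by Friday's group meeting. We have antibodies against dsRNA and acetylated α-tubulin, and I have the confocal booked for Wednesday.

Would those two antibodies do? Only if infected cells keep their tufts, and by this time their apical tubulin may have dispersed. I would be recording damaged ciliated cells as another cell type. FOXJ1 should still be in their nuclei, so I need to borrow that antibody.

J2 and 2A5 are both mouse, which means isotype-specific secondaries, with conjugated anti-tubulin going on last. I'll set FOXJ1 thresholds on each donor's mock, take full-depth stacks at 0.5 µm steps, and follow each dsRNA signal to its nucleus.

My spreadsheet needs separate columns for identity and tubulin pattern (apical, dispersed or absent). FOXJ1-positive means ciliated, tuft or no tuft. A clear tuft without FOXJ1 counts too, with a flag. I'll divide by all scorable infected cells per donor and show the tuft-only percentage alongside.

Other labs' findings are mixed, so I must check that this holds here. Tuftless FOXJ1-positive cells should be enriched among infected cells relative to neighbors and mocks. Otherwise, they may simply be immature.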